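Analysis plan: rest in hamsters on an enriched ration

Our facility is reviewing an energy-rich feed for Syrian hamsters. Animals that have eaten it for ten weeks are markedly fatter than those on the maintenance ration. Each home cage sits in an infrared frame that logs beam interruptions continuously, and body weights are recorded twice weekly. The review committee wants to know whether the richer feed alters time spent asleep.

The frame data will be reported as locomotor activity, summarized for each hamster by light phase and in two-hour intervals. They will support no conclusion about sleep, because a diet can affect sleep without an equivalent effect on movement.

In mice made obese by diet, treating gaps between interruptions as sleep can remove a real increase from the results, whether the minimum gap is 20, 30, 40 or 50 seconds. That evidence is limited to males of one strain, and whether hamsters are affected is uncertain. We will therefore take these steps.

1. We will record EEG/EMG in animals on each ration and base the committee's answer on those sleep totals.
2. We will compare weight trajectories before and during recording to confirm that the procedure preserves the feed's effect.
3. We will run the frames simultaneously and subtract EEG sleep from frame-estimated sleep for every animal and phase.
4. We will subtract the maintenance group's mean error from the enriched group's mean error. Frames may replace EEG in future only if this value is small beside the effect of interest, with any adjusted threshold confirmed in fresh animals.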